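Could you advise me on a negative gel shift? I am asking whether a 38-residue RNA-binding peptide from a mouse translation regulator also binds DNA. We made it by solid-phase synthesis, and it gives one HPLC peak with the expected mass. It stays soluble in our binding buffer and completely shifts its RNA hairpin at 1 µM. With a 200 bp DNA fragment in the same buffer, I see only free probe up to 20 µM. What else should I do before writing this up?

Repeat the ordinary titration and, if it agrees, report no detectable binding to this DNA under your conditions.

A negative shift deserves more suspicion when an RNA-binding protein has been expressed in bacteria. Host RNA can follow it even through a denaturing gel and hide its ability to bind DNA, which calls for comparing RNase-treated and mock-treated material. Your peptide was assembled chemically and has never been inside a cell. It has no host RNA to remove, so digestion or further purification would add nothing.

For the repeat, hold the DNA constant at a clearly visible amount and prepare fresh twofold peptide dilutions from 20 µM downward. Include a DNA-only lane, and run the hairpin in separate reactions as your positive control. Measure the free DNA band as well as looking for a slower one, since unstable complexes can smear.

In the paper, give the probe, buffer and highest concentration tested, and show the hairpin shift as evidence that the peptide is active. Limit the claim to this fragment, because other sequences or single-stranded DNA could behave differently.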